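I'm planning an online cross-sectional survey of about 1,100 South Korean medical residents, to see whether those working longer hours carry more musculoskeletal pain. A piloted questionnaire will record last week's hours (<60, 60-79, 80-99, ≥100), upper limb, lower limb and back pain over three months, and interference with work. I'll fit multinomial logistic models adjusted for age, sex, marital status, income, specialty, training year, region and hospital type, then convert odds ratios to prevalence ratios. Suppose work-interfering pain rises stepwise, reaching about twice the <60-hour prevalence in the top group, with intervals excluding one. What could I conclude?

You could conclude that, among responding residents, longer hours are associated with more work-interfering musculoskeletal pain, with a graded rise to about twice the prevalence at 100 hours or more, after adjustment for your covariates.

The omission of physical workload, distress, smoking and drinking is unlikely to overturn that. To explain a prevalence ratio of two entirely, an unmeasured factor would need ratios of about 3.4 with both hours and pain, or a stronger link with one to offset a weaker link with the other. Smoking and drinking have much weaker links to pain. Workload and distress matter more, but specialty and training year already capture some of their variation. They are also partly how long hours would produce pain, so adjusting for them could remove part of the relationship you want to measure.

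Your question is whether residents working longer hours carry more pain, and this result would say that they do. Report the prevalence ratios, intervals and absolute prevalences as a cross-sectional association, without claiming that cutting hours would halve pain.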